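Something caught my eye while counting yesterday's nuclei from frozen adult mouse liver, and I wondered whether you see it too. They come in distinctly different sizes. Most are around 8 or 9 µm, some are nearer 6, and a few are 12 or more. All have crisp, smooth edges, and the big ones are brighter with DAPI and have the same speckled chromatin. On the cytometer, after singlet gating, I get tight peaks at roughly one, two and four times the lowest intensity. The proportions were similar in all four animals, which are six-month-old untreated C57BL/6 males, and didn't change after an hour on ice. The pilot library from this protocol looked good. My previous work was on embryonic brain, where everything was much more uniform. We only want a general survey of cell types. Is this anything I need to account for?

What you're seeing is normal hepatocyte polyploidy, and your prep sounds fine. The peaks are 2n, 4n and 8n nuclei, and your diameters fit volume roughly doubling at each step. A large 4n population is expected in six-month-old C57BL/6 mice, whereas embryonic brain is essentially diploid.

For a general survey, keep your protocol and bear a few things in mind:

1. If you sort, include all three peaks. The 2n peak holds most endothelial, Kupffer, stellate and bile duct nuclei along with diploid hepatocytes, while the higher peaks are almost entirely hepatocytes. Check that your scatter and singlet gates don't clip the largest ones.

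2. Count the small nuclei too, since an automated counter tuned to the big ones can miss them and lead you to overload.

3. Set QC thresholds by cell type. Polyploid nuclei tend to give more UMIs, so a blanket upper cutoff can remove good hepatocytes, and a high lower cutoff can remove nonparenchymal cells. Identify doublets by mixed lineage markers and a tool such as scDblFinder.

4. Report proportions as fractions of nuclei, because many hepatocytes are binucleate and contribute two.

You don't need to correct for ploidy in clustering. Standard normalization handles most of it, and hepatocytes will probably separate mainly by zonation, with Cyp2f2 marking periportal and Glul pericentral nuclei.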